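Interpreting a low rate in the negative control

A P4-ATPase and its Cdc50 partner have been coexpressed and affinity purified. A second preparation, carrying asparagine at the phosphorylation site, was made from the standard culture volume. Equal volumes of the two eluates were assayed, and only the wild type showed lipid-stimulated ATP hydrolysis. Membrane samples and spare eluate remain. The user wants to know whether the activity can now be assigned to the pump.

**Possible problem:** The control may contain very little complex. Replacing the phosphorylated aspartate can greatly reduce expression of both subunits. An associated contaminant would also be depleted, so the missing activity could belong to either enzyme.

**Check:** Probe equal amounts of total membrane protein for each subunit. Scarcity at this stage cannot be repaired by better chromatography. Next, compare eluates representing equal culture volumes against diluted wild type. Divide mutant yield per litre by wild-type yield per litre to obtain r.

**Remedy:** If r is small, change the glutamate of the actuator domain's dephosphorylation motif to glutamine in the wild-type construct. In Drs2p, this gives E342Q, an inactive complex with normal yield. Look for full amounts of both subunits, similar background and no lipid response. Keeping the aspartate mutant requires 1/r times as much culture, and concentrating it may magnify background by a similar factor.

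**Limits:** This warning rests on qualitative evidence for Drs2p–Cdc50p overexpressed in yeast. Other pumps or hosts may behave normally, so let your blot decide.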